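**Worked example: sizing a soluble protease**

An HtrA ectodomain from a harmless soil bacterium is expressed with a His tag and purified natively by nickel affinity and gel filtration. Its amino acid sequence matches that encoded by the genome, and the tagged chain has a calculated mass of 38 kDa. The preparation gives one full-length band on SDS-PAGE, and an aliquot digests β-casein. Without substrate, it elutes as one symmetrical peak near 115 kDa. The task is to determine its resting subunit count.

Begin by identifying which protein was measured. When an HtrA has been inactivated by changing its catalytic serine to alanine, the substitution can inflate the subunit count. A wild-type measurement is then needed, even if ligands have been stripped away. Here the ectodomain has its natural sequence and is both intact and active. That concern does not arise, and ordinary sizing of this preparation is appropriate.

1. Calibrate the column with globular standards in the sample buffer. For each, calculate Kav = (Ve − V0)/(Vt − V0), where Ve is the elution volume, V0 the void volume and Vt the total bed volume. Plot Kav against the logarithm of mass, and read the sample's apparent mass from the fitted line.

2. Divide the apparent mass by the sequence mass. In this example, 115/38 is approximately 3, which indicates a trimer.

3. Repeat the run with loads of 10, 50 and 200 µM. A constant position supports a stable species over that range, whereas earlier elution at higher loads suggests concentration-dependent association.

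4. Examine buffers from about pH 6 to 9. Some HtrAs come apart in acid, so the reported state should be accompanied by its conditions.

5. Collect the peak and inject it again. Its return at the same position, without additional peaks, supports a single persistent form.

6. Use multi-angle light scattering or analytical ultracentrifugation if the ratios become ambiguous or a shape-independent mass is required. Elongated or flexible proteins can appear heavier than they are on a column.

If the peak holds its position, report that the soluble ectodomain rests as a trimer under the conditions tested, as judged by size exclusion. This conclusion comes from the measurement and requires no assumption about what relatives do. No additional construct, refolding step or cryo-EM map is needed. The enzyme may assemble differently when anchored in a membrane or engaged with substrate, and those are separate experimental questions.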